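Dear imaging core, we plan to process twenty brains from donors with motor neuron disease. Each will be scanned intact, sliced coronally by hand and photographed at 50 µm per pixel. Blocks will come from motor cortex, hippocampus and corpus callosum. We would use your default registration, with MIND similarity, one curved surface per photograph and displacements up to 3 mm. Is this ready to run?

Thank you for the details. Two of those defaults, the surface count and the displacement bound, assert things that haven't been measured. An optimizer obeys such assertions and passes their error to its other parameters. Population genetics has a similar trap: a model permitting just one past expansion can pass its test while ignoring a second peak in the DNA data, giving misleading dates.

In your slabs, the feature at risk of being ignored is a jump in depth at the fissure, probably caused by the hemispheres sliding during slicing. The bound would also understate larger displacements. Sideways warping would distort the anatomy without correcting either problem, and your callosal histology could be compared with the wrong tissue.

Please change the plan so that the halves of a slab needn't share a surface. Send us left and right 3D masks, and we will register each photograph twice. Each run will finish with joint in-plane and through-plane optimization at about 32 points, with the bound widened beyond the roughly 6.5 mm that can occur. We will then blend the two transformations and send you midline overlays to approve.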